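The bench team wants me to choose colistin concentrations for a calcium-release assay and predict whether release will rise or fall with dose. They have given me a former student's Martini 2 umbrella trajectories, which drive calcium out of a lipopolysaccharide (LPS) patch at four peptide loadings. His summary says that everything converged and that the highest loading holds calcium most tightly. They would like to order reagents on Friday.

My prediction rests on that trend, and it might point the wrong way. In this force field, taking calcium away can turn the headgroup layer glassy, and extra colistin lets that happen after less is taken. A stuck window can look beautifully converged. I need to know what was still moving before I pick any doses.

First I'll put everything on one axis, ξ = N/(πr²), counting calcium with a smooth switch in a cylinder through the membrane. A radius around 1.2 nm should cover a small aggregate. I'll tally phosphates as well, expecting them to follow the ions.

Most of my effort goes into the next part. For the closing microsecond of every window, I'll draw three averaged top-down density maps, one each for calcium, core sugars and headgroup water. I'll trust the water most, since LPS barely moves at the best of times. Haze suggests mobility, and fixed specks suggest freezing. From the same frames I'll get each lipid A phosphate's root mean square fluctuation, √⟨|x − ⟨x⟩|²⟩, and graph the average against ξ by loading.

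My yardstick will be the membrane with no bias and no peptide. Each loading's onset is where fluctuations sink and specks emerge. Early and late blocks will tell me when it set in.

Only afterwards will I rebuild the profiles, grey out frozen portions and fit F = k(ξ − ξ₀)² + c around the minima. Here ξ₀ is the favoured density, and a smaller k means calcium leaves more readily. I can read that as displacement only where all four loadings are mobile, and even this is caution rather than a validated fix. If nothing qualifies, or stiffness follows freezing, I'll explain that these runs can't separate the two and suggest a broad dilution series.

Finally, I'll queue atomistic runs with and without colistin and inspect them identically. Support for this concern is limited, and colistin does order real LPS, so I won't declare the freezing an artifact.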